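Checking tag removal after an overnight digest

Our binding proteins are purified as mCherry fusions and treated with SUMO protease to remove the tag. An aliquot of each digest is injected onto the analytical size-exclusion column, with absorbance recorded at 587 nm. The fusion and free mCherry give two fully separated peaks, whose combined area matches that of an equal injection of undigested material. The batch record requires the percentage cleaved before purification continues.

1. Identify the readout, since it determines whether a plain ratio is valid. On anti-mCherry Westerns, the released tag can be under-detected relative to the fusion, making cleavage look several times lower than it is. Here the same chromophore is measured in solution in both species, without transfer or antibodies, and total area is conserved. That concern does not apply, so use the areas as they stand.

2. Assign the peaks using the undigested trace. The fusion keeps its original position, and the smaller free mCherry elutes later. The untagged partner does not absorb at this wavelength.

3. Subtract the baseline and integrate each peak. Use areas, because peaks of different widths cannot be compared by height.

4. Divide the free mCherry area by the sum of the two areas. Each molecule carries one mCherry, so no adjustment for molecular weight is needed. Areas of 460 for the tag and 40 for the fusion mean 92% cleavage.

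5. Enter that percentage in the batch record and attach the trace, so that others can review the integration.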